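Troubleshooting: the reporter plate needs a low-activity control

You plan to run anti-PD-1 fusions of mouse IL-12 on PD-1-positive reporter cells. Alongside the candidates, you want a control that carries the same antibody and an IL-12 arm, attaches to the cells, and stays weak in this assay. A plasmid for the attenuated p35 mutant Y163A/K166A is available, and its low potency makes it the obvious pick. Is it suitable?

A weakened cytokine's potency without an antibody does not tell you its potency once anchored to a cell. On PD-1-positive reporters, mouse p40 E81A/F82A, which binds cells poorly, becomes much more potent when fused to anti-PD-1. The p35 mutant Y163A/K166A still binds cells, even though it binds isolated IL-12Rβ2 poorly, and gets essentially no benefit. Picking by low potency therefore causes trouble when you need the antibody to bring activity back.

Your control is meant to stay weak on these reporters, and that is just what the p35 fusion does. The obvious pick is right.

1. Build Y163A/K166A with the same anti-PD-1 antibody, linker and layout as the candidates, so that only the cytokine mutations differ.

2. Make the same mutant on an irrelevant antibody as a reference for qualifying the control.

3. Confirm by flow cytometry that the anti-PD-1 version attaches to the reporters. Strong staining is expected and does not imply strong signaling.

4. Titrate both versions side by side, up to doses that give a signal, with wild-type IL-12 on the plate to show that the cells respond. Expect the two mutant curves to lie nearly on top of each other, both far weaker than wild type.

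5. In routine runs, dose the control over the same molar range as the candidates. Describe it as attenuated, so that nobody mistakes some response at high doses for an assay fault.

6. Record the cell line on the reagent sheet. This mutant's lack of benefit from targeting is established only on reporters, which is where you will use it.

Do not substitute the p40 mutant, whose potency would rise with anchoring and defeat the purpose. Go ahead with anti-PD-1 fused to Y163A/K166A as the low-activity control.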